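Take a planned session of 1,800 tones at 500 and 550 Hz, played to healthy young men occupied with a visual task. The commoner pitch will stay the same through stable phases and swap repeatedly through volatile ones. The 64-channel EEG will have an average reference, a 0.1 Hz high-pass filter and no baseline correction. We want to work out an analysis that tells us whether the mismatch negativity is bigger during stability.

Any two-pitch sequence is a chain of runs. Give each tone a number r, the length of the run of identical tones just before it. The tone either breaks that run, making it a possible deviant, or extends it, making it a possible standard.

A run can be broken only once, so it supplies at most one deviant. Under the usual condition r ≥ 5, short runs supply none. Expect only about 120 deviants from a session like this, to be shared between the phases.

The overall mismatch negativity pools them all. Our question instead subtracts one phase's difference wave from the other's. With an even split and independent noise of equal size, halving the trials doubles each wave's variance, and subtracting doubles it again. The contrast thus has twice the standard error of the pooled response.

In practice, with this pipeline, r ≥ 5 yields a strong pooled response yet sometimes misses the phase contrast after correction across sensors and times. Limited trials and residual drift are the likely reason, although trial selection may also affect the signal itself.

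Relaxing the condition to r ≥ 2 brings in more deviants. However, a long run now supplies many standards, so the two classes differ in both number and history. Equalising them at every r removes both imbalances, which leads to the procedure.

1. Compute r for every tone and retain those with r ≥ 2.
2. Count the pitch changes at each r, calling that number N(r).
3. Keep those deviants and subsample N(r) standards with the same r.
4. Form each listener's deviant-minus-standard wave in each phase.
5. Test stable minus volatile across listeners, with the full correction.

This selection defines deviance less narrowly, and it detects the larger stable-phase response at around 200 ms with the preprocessing unchanged. Write it into the analysis before recording begins.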